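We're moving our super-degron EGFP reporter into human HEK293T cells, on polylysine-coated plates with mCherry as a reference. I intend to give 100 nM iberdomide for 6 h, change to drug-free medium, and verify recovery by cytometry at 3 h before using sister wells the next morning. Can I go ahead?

You're counting on a prompt reversal from what is likely a heavily saturating treatment. Such treatments can linger in effect after removal, probably because cells retain some compound, so an initial rebound needn't last.

In mouse cells, 100 nM gives a rebound at 3 h that recedes by 6 h despite another wash. By contrast, 10 nM depletes nearly as fast and allows about 70% recovery that lasts a day. Human cells can be 10–100 times more sensitive, so I suspect your check could pass wells whose EGFP subsequently falls.

Let a titration through washout settle the dose first, since even 10 nM may be too much for your line. Try 0.1, 0.3, 1, 3 and 10 nM for 6 h, including washed vehicle controls. Read each at 0, 3, 6 and 24 h after the medium change. Use the smallest dose that gives enough depletion and keeps its 3 h recovery at both later times.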